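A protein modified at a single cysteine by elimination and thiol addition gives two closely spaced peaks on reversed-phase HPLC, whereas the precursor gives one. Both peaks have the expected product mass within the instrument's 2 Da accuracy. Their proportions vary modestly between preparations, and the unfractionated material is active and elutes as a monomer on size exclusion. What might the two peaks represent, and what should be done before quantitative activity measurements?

The two peaks are most likely diastereomers, with the modified residue in the L configuration in one and D in the other. Elimination to dehydroalanine destroys the alpha-carbon stereocentre, and protonation after thiol addition can occur on either face. The products have identical masses but can differ in local conformation and retention. Their ratio depends on the protein environment and reaction conditions, so modest variation is expected.

The main alternatives are deamidation (+1 Da), especially after warm alkaline treatment, and disulfide reduction (+2 Da) or scrambling, if the protein has disulfides. Slowly interconverting conformers can also split a peak.

First collect and reinject each peak. Conformers should regenerate both, whereas epimers stay distinct. Then run high-resolution peptide maps, including a non-reduced digest, to check the modification site, deamidation and disulfides. Epimers should give modified peptides with identical masses and near-identical fragments, often at different retention times. Assigning L and D requires synthetic peptide standards or Marfey's analysis with suitable references.

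Before quantitative work, separate the forms and assay each, since the activity could belong entirely to one, and size exclusion would rarely distinguish them. Try shallow-gradient ion exchange or hydrophobic interaction chromatography to preserve the fold. Otherwise, use a C4 column at about 0.2 to 0.5% acetonitrile per minute and refold, taking the precursor through the same procedure as a recovery control. Recheck purity, folding and concentration afterwards.

If separation is impractical, measure the ratio for every batch and report the results as apparent values for that mixture.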